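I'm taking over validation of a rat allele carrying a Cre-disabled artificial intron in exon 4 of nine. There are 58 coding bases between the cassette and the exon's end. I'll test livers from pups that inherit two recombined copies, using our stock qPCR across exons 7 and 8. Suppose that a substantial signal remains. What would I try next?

Weak Cre activity would be the obvious suspect, but these pups inherit the recombination in every cell.

The edit does leave a splice donor behind, well upstream of my amplicon. A stranded donor can connect to a later exon, producing damaged RNA that a remote assay scores as normal.

Here it could join exon 5, dropping 58 coding bases and shifting the frame. I might abandon a true null as leaky.

Mouse alleles can lose the host exon's downstream piece this way, sometimes before Cre and almost completely after it. The evidence is mixed, so in rats I must check. I'll quantify that piece's junction with exon 5 in wild-type, unrecombined and recombined liver, and sequence RT-PCR products from exon 3 to exons 5 and 6. If the junction is gone and the shortened message has an early stop, the remaining signal is compatible with a null. I'll then confirm protein loss by blotting.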